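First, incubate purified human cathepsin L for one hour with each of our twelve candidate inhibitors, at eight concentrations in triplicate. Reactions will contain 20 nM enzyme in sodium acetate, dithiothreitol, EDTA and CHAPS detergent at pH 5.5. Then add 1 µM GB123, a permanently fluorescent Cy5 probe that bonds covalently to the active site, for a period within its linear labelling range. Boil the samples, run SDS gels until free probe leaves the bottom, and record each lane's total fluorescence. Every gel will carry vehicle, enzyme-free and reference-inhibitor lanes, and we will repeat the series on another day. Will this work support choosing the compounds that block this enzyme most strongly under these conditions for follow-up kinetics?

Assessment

Total lane fluorescence is only useful if it represents labelled cathepsin L, so my first concern is that GB123 glows whether or not it has reacted. At 1 µM against 20 nM enzyme, at least 98 percent of it remains free. However, the covalent adduct survives boiling, the free probe is run off the gel, and the enzyme-free lanes reveal any residue. With purified enzyme there should be essentially no other protein to label, and summing the lane also captures any labelled fragments.

The treated reactions also contain compounds that the vehicle lacks, and these might fluoresce, quench Cy5 or inhibit nonspecifically. Denaturation and electrophoresis separate unbound small molecules from the protein before imaging, which makes optical interference unlikely. CHAPS discourages inhibition by colloidal aggregates, EDTA captures contaminating metals, and dithiothreitol keeps the catalytic cysteine reduced. A compound that is inactivated by dithiothreitol would look weak, but it really would be weak under the stated conditions.

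Next I wonder whether an irreversible probe could overwhelm reversible inhibitors. Given enough time it would, because it captures each enzyme molecule as the inhibitor leaves. Within the linear labelling range, though, signal follows the labelling rate and therefore the available enzyme. Every candidate faces the same probe concentration after the same preincubation. Slow or covalent inhibitors may benefit from that hour, and the follow-up kinetics will distinguish those mechanisms.

Finally, the enzyme concentration limits resolution. Blocking half of 20 nM active enzyme takes at least 10 nM inhibitor, so extremely tight binders could tie near that value. That would matter for reporting affinities, but tied compounds would all land in the top group and be selected anyway. Vehicle and reference lanes put the gels on a common scale, and the second day tests whether the ranking holds.

I am confident that this design will support choosing the strongest blockers under these conditions for follow-up kinetics. Go ahead as planned.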